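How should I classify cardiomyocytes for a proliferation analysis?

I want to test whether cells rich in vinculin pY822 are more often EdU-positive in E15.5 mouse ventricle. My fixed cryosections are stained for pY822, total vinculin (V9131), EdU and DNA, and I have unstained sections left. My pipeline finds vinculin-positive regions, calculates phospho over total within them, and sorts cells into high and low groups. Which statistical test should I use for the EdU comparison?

Change the score before choosing a test, because your groups probably omit most of the pY822. In embryonic mouse heart, it sits largely in cytoplasmic puncta that V9131 does not recognize. Epitope hiding through altered conformation is one unconfirmed explanation. Your mask selects adhesions, so a cell full of real puncta could be classed as low. Switching to V4505 will not help.

Stain the remaining sections for pY822, EdU, DNA, alpha-actinin and N-cadherin. Use the last two to identify and outline myocytes, and acquire thin confocal planes through their interiors. Score each cell by its mean background-subtracted pY822 intensity over its whole area. Do not divide by V9131, which reports a different pool.

Set the detection threshold from negative controls. Y822F heart is best, while phosphatase-treated sections supported by a second phospho-antibody are a weaker substitute. Failure to overlap vinculin is no reason to reject a punctum.

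You can then fit a logistic mixed model of EdU status against the continuous score, with embryo as a random effect, since cells from one heart are not independent.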